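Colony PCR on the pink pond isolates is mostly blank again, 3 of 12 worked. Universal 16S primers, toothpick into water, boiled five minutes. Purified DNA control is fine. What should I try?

My best bet is too much colony in the reaction. Your control shows that the reagents work, so I'd consider these causes in order:

1. Excess cell material is inhibiting the PCR. Put a barely visible speck of a young colony in 50 µl water, boil for 10 minutes, spin, and use 1 µl of supernatant per 25 µl reaction, both neat and diluted 1:10. BSA at 0.4 mg/ml also helps.

2. The cells aren't lysing. Pink isolates such as Rhodococcus and Deinococcus can resist boiling. Bead beat for a minute with 0.1 mm glass beads in 100 µl Tris buffer, then boil, spin and dilute.

3. Some are yeasts. Rhodotorula is common in ponds and looks bacterial on a plate. Check a wet mount for large budding cells, and use ITS primers on those.

To tell them apart in one run, test a few failed lysates neat, at 1:10, and neat with control DNA added. A band after dilution, or a blank despite the added DNA, means inhibition. If only the spiked reaction works, suspect poor lysis or yeast. Use 30 to 35 cycles and include a water blank.

For any holdouts, do a column prep with lysozyme and bead beating. With only nine isolates left, that is quicker than more rounds of optimising.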